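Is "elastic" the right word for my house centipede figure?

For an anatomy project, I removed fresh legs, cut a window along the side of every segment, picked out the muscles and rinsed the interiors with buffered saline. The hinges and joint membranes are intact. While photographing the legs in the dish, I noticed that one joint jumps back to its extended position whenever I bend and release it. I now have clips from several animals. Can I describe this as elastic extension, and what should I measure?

Yes, that description fits. The time to doubt it is when a detached leg is still effectively a closed tube. A narrow coxa at the base can keep blood inside, and bending then raises the pressure enough to imitate a spring. You have put a window in every segment, so any displaced fluid simply flows into the dish. With the muscles gone too, the movement comes from deformed joint material recovering its shape.

Analyze the clips in the ordinary way. Mark the pivot and a point along each neighboring segment, then plot joint angle against time from release. Compare bends of similar size and duration, and give the starting angle, resting angle and time to a stated endpoint, such as 90 percent recovery. Average repeated bends within each leg, then legs within each animal, and show the variation among animals.

Your legend could read, "The joint extends elastically in opened, muscle-free legs under saline." Keep the claim to that preparation, since the clips measure neither the spring's torque nor how much it contributes during running.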